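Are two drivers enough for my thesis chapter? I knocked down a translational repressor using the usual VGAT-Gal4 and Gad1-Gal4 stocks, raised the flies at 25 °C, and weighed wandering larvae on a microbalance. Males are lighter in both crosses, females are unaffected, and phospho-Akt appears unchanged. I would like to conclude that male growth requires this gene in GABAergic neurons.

That conclusion could credit GABAergic neurons with an effect from insulin-producing cells (IPCs). VGAT-Gal4 labels these growth regulators and Gad1-Gal4 does not. Their larval patterns differ and are only partly GABA-positive, so matching weights can have different causes.

Despite the normal phospho-Akt, try Ilp2-Gal4 knockdown, then add Ilp2-LexA and LexAop-Gal80 to your VGAT-Gal4 knockdown to exclude IPCs. Confirm that their protein returns, since this combination needs validating. Full rescue relative to matched male controls implicates IPCs, while partial rescue suggests several sites. Meanwhile, write "required in Gad1-Gal4-expressing cells".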